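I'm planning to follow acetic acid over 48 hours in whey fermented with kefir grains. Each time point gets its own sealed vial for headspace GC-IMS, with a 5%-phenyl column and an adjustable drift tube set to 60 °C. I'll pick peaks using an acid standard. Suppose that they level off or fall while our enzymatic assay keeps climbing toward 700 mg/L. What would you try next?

**Best answer:** Depleting the headspace by repeated sampling isn't a concern, since each time point has a fresh vial.

I'd question whether your two methods would be watching the same substance. One method can prove that something is present without showing that the other detects it, and a signal in the expected place may follow an unrelated compound's rise and fall.

In kefir ferments, acetic acid can remain undetected by IMS at your highest concentration, while ethyl acetate and diacetyl reproduce three of its peaks. You could mistake their time course for an early end to acid production. Other labs' results are mixed, so treat this as a suspicion to test.

Inject the three compounds separately, along with ethanol, which can tail for 100 seconds or more. Then run a low-yeast whey ferment with at least as much assayed acid. If the peaks don't show up, take your acid curve from the enzymatic assay.

If diacetyl overlaps the acid, measure 50 ppm acid with 0.1 ppm diacetyl at drift temperatures from 60 to 140 °C. Cover the whole range, because diacetyl can leave one acid peak only to meet another. Choose the lowest temperature that separates them, perhaps near 120 °C, or use a polar column. Finally, rerun the standards, including ethyl acetate, and confirm separation in an ethanol-rich sample.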